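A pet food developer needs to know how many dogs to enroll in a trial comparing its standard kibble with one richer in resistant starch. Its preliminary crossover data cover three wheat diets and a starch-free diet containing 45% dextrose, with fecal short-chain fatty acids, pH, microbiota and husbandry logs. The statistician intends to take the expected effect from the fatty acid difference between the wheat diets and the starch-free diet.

Sample size depends on the effect, so consider how that number arises. Write wet fatty acid concentration as W = m(B + bR − D). Here m is dry matter fraction, B is baseline, R is assayed resistant starch, b is its effect per unit, and D is the loss accompanying diarrhea.

Dividing by m removes dilution. Subtracting a diarrheic starch-free control from a tolerated diet then leaves bR + D. Heavy dextrose feeding can cause diarrhea, probably osmotically, so D may dominate. Higher pH and altered microbiota offer no independent confirmation, since diarrhea can produce both.

Between tolerated diets, D vanishes, leaving b(R₂ − R₁). Therefore, read the stool logs first and estimate b from tolerated diets alone. Evidence differs between labs, so check how much including the control changes your estimate.

For a crossover with 80% power at two-sided 5% significance, n ≈ 7.85s²/δ², where s is the standard deviation of within-dog differences and δ = b(R₂ − R₁). Overstating δ threefold understates n ninefold. Even across a fourfold range of low resistant starch levels, δ may be near zero. In that case, plan around the smallest worthwhile difference.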